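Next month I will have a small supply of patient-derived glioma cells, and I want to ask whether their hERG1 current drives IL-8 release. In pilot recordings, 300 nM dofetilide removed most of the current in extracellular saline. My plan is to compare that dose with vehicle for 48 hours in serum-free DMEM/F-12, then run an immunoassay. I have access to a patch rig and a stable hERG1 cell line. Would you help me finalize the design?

Before committing those cells to a single dose, test dofetilide that has sat in your DMEM/F-12. Blockers can be far weaker in medium than in saline, even with little protein present and only minutes after mixing. Your current design could therefore miss a real dependence on hERG1.

Start with a ladder of 0.3, 1, 3 and 10 μM, plus vehicle. Make one set in fresh saline, incubate another in medium at 37°C for 15 minutes, and leave a third on glioma cells for 48 hours. Match the supplements and cell density to the real assay. This last set matters most, so it is worth spending some cells on it.

Next, patch the stable line and wash on each sample. Read the tail current at −120 mV following 10 seconds at 0 mV, checking that little tail remains if you condition at −70 mV instead. Divide the current with drug by the current in the corresponding vehicle solution, subtract that ratio from one, and multiply by 100 to obtain percentage block. An immediate shortfall implicates the medium, whereas an additional late decline suggests that the drug is breaking down or being depleted.

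Then choose a secretion dose series whose upper end gives strong block after 48 hours. That may still be 300 nM. Too little is known across drugs and media to borrow a multiplier.

Express IL-8 per cell and check whether it tracks the block measured in medium. Measure another secreted protein to catch a general shutdown, and confirm with a second hERG blocker. If you go higher, also expose a line expressing related EAG channels but lacking hERG1, including at the top dose. Its secretion should hold steady.

Finally, agree now that unchanged IL-8 will count against your hypothesis only if the incubated drug blocked strongly. Any other null leaves the question open.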